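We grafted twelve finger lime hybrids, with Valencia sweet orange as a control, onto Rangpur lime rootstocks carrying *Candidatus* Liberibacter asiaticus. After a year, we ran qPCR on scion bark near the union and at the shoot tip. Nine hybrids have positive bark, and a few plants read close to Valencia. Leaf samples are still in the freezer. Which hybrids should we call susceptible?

Start with how bacterial DNA reaches that bark. Scion and rootstock share continuous phloem, and qPCR counts both living and dead cells, so:

Stem signal = DNA from bacteria that multiplied locally + DNA from imported bacteria, alive or dead.

Susceptibility concerns the first term, but Ct measures the sum. The rootstock probably keeps supplying the second. Even the tip can read positive, occasionally as strongly as sweet orange, while leaves stay negative and budwood transmits nothing. Sampling higher or demanding a stronger signal therefore cannot settle the call. Mark the nine hybrids unresolved and test whether infection establishes or spreads, taking Valencia through every step.

1. Confirm infection in each rootstock. As starting cutoffs, call Ct up to 34 positive, 34–36 suspect, and above 36 negative.
2. Test the frozen midribs, then sample midribs and young flush repeatedly, ideally for two years, keeping them separate from stems.
3. Graft two 3–5 cm pieces of apical budwood onto healthy sweet orange, testing part of each by qPCR. Tip-prune recipients after three months and test their leaves at 12 and 24 months.
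4. Where practical, root cuttings and test their leaves after ten months. Propagate early, because rootstock decline can kill even resistant scions. Count failed grafts and cuttings as missing data.
5. Last, cut each scion to 5 cm above the union and test new leaves after 30 days, since regrowth draws bacteria upward.

Call a hybrid susceptible if it shows reproducible leaf infection or transmission comparable to Valencia. Keep it if leaves, regrowth, and recipients stay negative while controls turn positive. If its apical stems remain positive, report "apparently resistant, with bacterial DNA in stems" and keep monitoring. The evidence for this approach covers few genotypes on one rootstock, and it neither excludes low-level infection nor establishes field resistance.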